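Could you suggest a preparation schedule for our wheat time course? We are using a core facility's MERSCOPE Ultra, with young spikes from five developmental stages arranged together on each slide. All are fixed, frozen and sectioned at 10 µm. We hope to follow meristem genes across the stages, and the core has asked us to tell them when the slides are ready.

Most people would keep digesting until every spike looked transparent. Cell walls probably prevent that, yet the data can still be good. Instead, photograph DAPI-channel autofluorescence, photobleach 3–8 hours in 70% ethanol, and rephotograph with unchanged settings. Hybridize, embed, and give proteinase K one day at 47 °C. Park the slides in clearing buffer alone at 37 °C for one to four days. Check background on run day, adding three hours' bleaching if needed, then stain. Hand them over when DAPI-stained nuclei stand out against diminished background. Nobody has established a threshold, so calibrate against your first run.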